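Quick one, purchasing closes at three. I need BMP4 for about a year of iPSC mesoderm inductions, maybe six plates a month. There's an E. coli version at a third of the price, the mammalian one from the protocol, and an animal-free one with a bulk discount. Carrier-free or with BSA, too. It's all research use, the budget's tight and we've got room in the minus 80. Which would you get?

I'd get the mammalian one from the protocol, with BSA, all from one lot. At your scale, reoptimising could eat much of the saving. BSA helps stability and reduces losses to plastic, and you only need carrier-free or animal-free if your system must exclude animal components.

Check the quantity against your dose. Assuming 12 mL per plate and three daily feeds, 72 plates use about 2.6 litres, which is 26 µg at 10 ng/mL or 130 µg at 50 ng/mL. Add about 25% for repeats, and ask for a bulk price and several smaller vials so that most stays lyophilised.

If that's beyond the budget, the E. coli version is a reasonable fallback, as it can work well, though potency may differ. Buy a small vial first and compare half, one and two times your usual dose against your current stock, staining for Brachyury at about 48 hours. I'd only pick the animal-free one if it came out cheapest, and I'd test it the same way.

When it arrives, spin the vial down and follow the datasheet, typically 50 to 100 µg/mL in 4 mM HCl with 0.1% BSA, because BMP4 dissolves poorly at neutral pH. Freeze single-use aliquots in low-binding tubes at minus 80.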